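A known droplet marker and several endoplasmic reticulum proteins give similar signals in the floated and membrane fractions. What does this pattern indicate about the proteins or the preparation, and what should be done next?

The likeliest explanation is incomplete separation, with ER carried up in the float and droplets trapped in the membranes. However, some droplet proteins also reside in the ER, so this pattern alone cannot establish localisation.

- Check the loading first. Compare equal percentages of each fraction on an unsaturated blot, because equal protein loading greatly overrepresents the float.
- Probe for luminal BiP and a second droplet marker. Abundant floated BiP suggests ER carryover, while neutral lipid in the pellet suggests trapped droplets.
- Homogenise more gently and refloat twice, washing an aliquot with 0.5 M NaCl. Contaminants should decline relative to triacylglycerol, whereas embedded droplet proteins should remain.

If the overlap persists, image intact cells with droplet and ER labels. Rings around droplets support residence, while adjacent puncta suggest contact sites. A crude algal float can still serve for finding candidates despite an unenriched coat protein, provided that protein is abundant and staining shows intact droplets.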